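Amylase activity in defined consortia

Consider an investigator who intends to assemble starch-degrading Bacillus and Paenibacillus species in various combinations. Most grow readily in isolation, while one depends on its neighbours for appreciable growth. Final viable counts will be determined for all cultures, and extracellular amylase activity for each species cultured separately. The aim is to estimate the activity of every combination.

Begin by summing the members' monoculture rates, giving no weight to abundance. This estimate serves well for combinations of independently growing Bacillus species.

It looks more rigorous to multiply each species' activity per cell by its population in the consortium, yet doing so increases the error severalfold. Activity does not rise in step with final count; in most of these organisms it reaches a limit or scarcely changes. The present author's preferred conjecture is that products of starch digestion repress the amylase genes.

Where the contribution of growth is itself of interest, measure each species alone over a range of densities n and fit V(n) = un/(K + n), in which u is the maximum activity and K is the density giving half of it. The change in the summed curves between monoculture and consortium densities estimates that contribution. For prediction alone, the unweighted sum remains better.

Combinations in which a poor grower is rescued exceed the sum and fall short of the curves. The investigator should therefore assay every combination containing the dependent species, and start from summed rates for the rest.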